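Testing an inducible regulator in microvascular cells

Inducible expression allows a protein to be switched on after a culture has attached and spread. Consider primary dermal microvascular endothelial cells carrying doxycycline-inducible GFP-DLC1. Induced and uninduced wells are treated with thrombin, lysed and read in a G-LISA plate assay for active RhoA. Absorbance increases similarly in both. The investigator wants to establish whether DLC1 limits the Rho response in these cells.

Answering this requires a measurement at the basal membrane. DLC1 can suppress Rho there without reducing the cellular total, so a lysate may conceal strong inhibition. This is known for pull-downs. It probably applies to G-LISA too, although direct evidence is lacking, and running the plate assay alongside the following procedure will check it.

First, introduce dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP. Prepare matching cultures with inducible GFP and catalytically dead GFP-DLC1-R677E, and give all three doxycycline. The mutant cannot be the sole control because it may act as a dominant negative.

Second, plate the cells at equal density on fibronectin-coated glass. Use the lowest sensor level that responds clearly in controls.

Third, set up total internal reflection fluorescence (TIRF) illumination with a fixed angle and focus lock. This is the decisive step. The sensor changes location without becoming brighter, so recruitment is measured by isolating the layer next to the glass.

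Fourth, acquire an image every 10 seconds for 3 minutes, add thrombin, and continue for 12 minutes. Track cell outlines and include vehicle and inert membrane marker controls, because contraction and lifting also alter the signal.

Fifth, measure the background-subtracted mean intensity within each footprint, F(t), and divide it by that cell's prestimulus mean, F0. Compare constructs at a preset time near 2 minutes in at least three independent experiments. Controls may rise by roughly half, but that estimate rests on little data, so choose cell numbers from a pilot.

A flat wild-type trace beside two rising controls indicates inhibition that depends on GAP activity. Preserved activation in a parallel pull-down, with total RhoA also blotted, supports a local effect. The result neither identifies the Rho isoform nor proves action at adhesions. Normalization also removes resting differences, so assess those separately through stress fibers, focal adhesions or traction forces.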